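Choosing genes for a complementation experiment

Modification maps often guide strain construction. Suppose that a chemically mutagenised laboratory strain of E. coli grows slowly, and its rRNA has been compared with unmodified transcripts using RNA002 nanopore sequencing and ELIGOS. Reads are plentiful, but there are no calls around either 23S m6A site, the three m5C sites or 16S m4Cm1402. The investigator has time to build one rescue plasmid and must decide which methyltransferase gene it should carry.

The best candidate is rlmJ. An absent call implicates an enzyme only when its particular target is detectable in wild type. RlmJ's product, m6A2030, normally is. RlmF's chemically identical m6A1618 and the four cytosine sites normally go uncalled, so ranking all six equally could waste the plasmid. Because experience differs between laboratories, first verify that the identically processed parent yields an A2030 call. Then check that the mutant's error rate there has fallen towards the unmodified control's, and confirm by a site-specific assay. Whether restoring methylation restores growth remains to be tested.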